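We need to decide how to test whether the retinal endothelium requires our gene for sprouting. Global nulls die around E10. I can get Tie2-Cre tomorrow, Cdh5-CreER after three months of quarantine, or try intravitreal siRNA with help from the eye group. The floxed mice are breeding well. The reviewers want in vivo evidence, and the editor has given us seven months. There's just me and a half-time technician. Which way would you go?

I'd import Cdh5-CreER now as the main experiment, and start Tie2-Cre tomorrow as a cheap side bet. Inducible deletion answers the question best, but three months of quarantine plus two generations puts your first P6 retinas at about six and a half months. Ask the editor now for two or three more months, and ask whether your facility allows breeding during quarantine, which could save most of that time.

Tie2-Cre mutants will probably die as embryos if the nulls die of vascular defects, and the line also deletes in blood cells and microglia. Still, you'll know within four months, and survivors could provide your evidence. If their retinas look normal, measure deletion in retinal endothelium and finish the Cdh5-CreER experiment before calling the gene dispensable. Even an early driver can leave enough cells undeleted to hide a defect, though this varies with the driver and allele. Pass the Cre through males to limit germline deletion. I'd keep siRNA as supporting evidence if the extension is refused, because it isn't endothelial-specific and injection itself disturbs the vessels.

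Have plenty of flox/flox females ready for your Cdh5-CreER; flox/+ males. Give pups 50 µg of tamoxifen daily from P1 to P3, and collect at P6. Stain with isolectin B4 and ERG, then score radial outgrowth, sprouts and branching blind, in at least six pups per genotype from three litters. Confirm deletion in lung endothelium, and include treated Cre-positive controls without floxed alleles, since CreER activation alone can impair retinal angiogenesis.

While you wait, have your technician practise flat mounts on spare pups.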